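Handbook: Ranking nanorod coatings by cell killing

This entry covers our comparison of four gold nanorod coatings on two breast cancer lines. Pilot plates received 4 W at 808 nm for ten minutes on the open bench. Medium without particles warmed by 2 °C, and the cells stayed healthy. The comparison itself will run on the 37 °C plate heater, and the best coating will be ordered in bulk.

Reset the power before ranking anything. At 37 °C, cells may tolerate only a third to a fifth as much, so expect 4 W to kill without particles and obscure differences between coatings.

1. Disregard any thermal dose calculated from 37 + 2 = 39 °C. Cells may run hotter than the probe reads, and damage begins around 41–45 °C.
2. Expose particle-free cells of both lines to 0, 0.4, 0.8, 1.2, 1.6 and 2 W, using the final heater, plate, volume and duration. Starting higher could miss every safe setting.
3. At 24 hours, divide blank-corrected metabolic signal by that of equally warmed, unirradiated wells. Count cells and stain for death too, since cells can vanish without staining dead.
4. Choose a power below the more sensitive line's first decline, requiring 90% viability across three experiments. The expected drop rests on limited evidence, so your measurement decides.
5. Load each coating at a separately established nontoxic concentration, wash, and compare untreated, laser-only, particle-only and combined wells. Rank only coatings for which killing requires the combination.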